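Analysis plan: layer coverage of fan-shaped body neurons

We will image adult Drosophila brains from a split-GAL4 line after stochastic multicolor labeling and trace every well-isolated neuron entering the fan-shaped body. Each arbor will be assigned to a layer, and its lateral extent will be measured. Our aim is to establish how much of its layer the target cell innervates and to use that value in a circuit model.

Every traced cell will come from one line, so agreement among brains cannot exclude a distortion they all share. Partial fan-shaped body arbors occur in at least one split-GAL4 line, where types that are complete with other drivers are reported to stop short.

We will calculate coverage as single-cell arbor width divided by layer width. If the target appears partial, we will call it putative and report the line and number of examples.

Any known layer-spanning types in our line will be measured there and in an unrelated line, with the same reporter and several brains each. A shortfall in ours will mark target coverage as a possible underestimate. Full spans will make a line-wide problem unlikely.

With either result, or without such types, we will seek the target in another driver, ideally keeping the reporter and sharing neither hemidriver. Failing that, we will consult an electron microscopy reconstruction, which says little about variation.

Until an independent source reproduces the partial arbor, we will model partial and full coverage and report only conclusions common to both.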